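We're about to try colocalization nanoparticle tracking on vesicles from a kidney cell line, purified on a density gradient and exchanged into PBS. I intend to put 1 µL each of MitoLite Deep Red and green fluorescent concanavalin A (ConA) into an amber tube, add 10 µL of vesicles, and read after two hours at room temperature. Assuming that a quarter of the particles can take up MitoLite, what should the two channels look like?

With both dyes waiting in the tube, your vesicles meet them at the same moment. Whenever labels have to settle onto the same minute patch of material, one may change how well another binds or shines. Specificity tells you what a probe recognizes, and says little about how it tolerates company.

In your case, be prepared for a nearly empty red channel. ConA can suppress MitoLite that severely during joint incubation, possibly by keeping it out or by quenching it. Green particles should still appear, though their count may be distorted. You would get hardly any double positives and might blame the gradient for discarding a population that is still there. This has been examined in very few vesicle sources, so the extent in yours needs checking.

Leave ConA out at the start. Let the vesicles sit with MitoLite alone, trying an hour to begin with, and then add the ConA without a wash. Finish the two hours and bring the volume to 1 mL with PBS. On your assumption, I would hope for roughly 16–24% red particles.

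Alongside, prepare one tube with each dye alone, replacing the other with PBS and keeping the timing identical. Express fluorescent counts as fractions of scatter counts and compare channel by channel. A shortfall beyond replicate variation calls for trying a longer MitoLite step or less ConA.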